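A neuroanatomist who finds a vector-encoded protein beyond the injected pathway naturally assumes that the protein has travelled. But if it kills that pathway, dying terminals may release vector, letting downstream neurons make their own. A harmless reporter control misses this, because its axons stay intact.

In general, a construct that injures its host cells can produce the very observation that was meant to demonstrate something specific.

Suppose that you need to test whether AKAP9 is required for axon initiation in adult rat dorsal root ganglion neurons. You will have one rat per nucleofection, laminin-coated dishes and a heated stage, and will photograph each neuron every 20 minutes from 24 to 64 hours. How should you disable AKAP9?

Whatever you express must be tolerated for nearly three days, or its damage will be scored as its action. The familiar Golgi-displacing AKAP9 fragment corresponds to the harmful protein, and a GFP-only dish to the falsely reassuring reporter. Here injury creates an absence instead of a signal: dying neurons make no axons, which inflates initiation failure. The remedy also differs, because you can avoid the harmful construct altogether.

The fragment works at about 24–36 hours but reduces viability too much for long recordings. CRISPR knockout lowers AKAP9 by 48 hours and blocks initiation through 64.

1. Nucleofect fresh cells with membrane GFP and BFP-marked Cas9 targeting AKAP9, at 0.5–1 µg each. Change the medium after two hours.
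2. Prepare a non-targeting guide control.
3. Stain parallel dishes for AKAP9 and GM130 at 48 hours.
4. Score viable, initially axonless neurons blind, report deaths separately, and check that survival matches controls.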